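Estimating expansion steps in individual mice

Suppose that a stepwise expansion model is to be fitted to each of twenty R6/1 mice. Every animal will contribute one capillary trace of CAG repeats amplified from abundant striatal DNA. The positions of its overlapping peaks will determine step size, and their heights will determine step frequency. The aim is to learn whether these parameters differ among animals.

Replicate PCRs of such DNA give somewhat different peak positions and heights while remaining periodic, perhaps because few templates actually amplify. Fitted parameters inherit that variation.

Amplify one extract six to eight times independently, process every trace identically, and compare the scatter in peaks and parameters with the differences sought. Unless it is much smaller, try at least three to five reactions per mouse, a tentative allowance, reporting each peak's means, standard deviations and recurrence. Alternatively, report only group measures. For these twenty mice, postpone individual fits until that scatter has been measured.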